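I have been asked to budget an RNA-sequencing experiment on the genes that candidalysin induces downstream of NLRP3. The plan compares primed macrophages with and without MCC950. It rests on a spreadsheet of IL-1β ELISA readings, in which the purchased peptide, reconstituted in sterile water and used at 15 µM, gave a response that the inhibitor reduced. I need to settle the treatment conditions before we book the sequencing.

The water stock catches my eye. Candidalysin is hydrophobic and can remain largely as microparticles in water, which understates its activity. Engulfed particles can also trigger NLRP3, so we might be paying to sequence a particle response.

I will dissolve fresh powder in neat DMSO at 1 mM and test around 1 µM and below, with 1% DMSO in every well. I will inspect both preparations for particles at 200× and repeat the MCC950 comparison. Labs disagree on this, so I must check it here. If only the particulate preparation needs NLRP3, the sequencing plan needs rethinking.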